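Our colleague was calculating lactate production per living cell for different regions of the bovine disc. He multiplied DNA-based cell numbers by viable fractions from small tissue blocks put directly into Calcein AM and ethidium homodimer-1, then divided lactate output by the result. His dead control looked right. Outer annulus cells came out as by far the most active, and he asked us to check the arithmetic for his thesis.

The weak point is the denominator. Calcein can overlook living cells even in small outer annulus blocks, while ethidium keeps staining dead ones. A true viability near 90% can appear as a few percent, inflating output per cell some thirtyfold. A dead control passes regardless. He should repeat the viability measurement, digesting blocks with 1 mg/mL Collagenase P for an hour at 37°C before adding dyes. Only when fresh, identically processed tissue from each region scores above about 85% should he recalculate the rates.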